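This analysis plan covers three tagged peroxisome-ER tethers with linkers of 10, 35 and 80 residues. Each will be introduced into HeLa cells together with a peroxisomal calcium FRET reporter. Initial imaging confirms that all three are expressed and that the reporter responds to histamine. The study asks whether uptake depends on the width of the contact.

Native attachment can obscure differences in rescue, so every tether and a non-bridging control will be examined with ACBD5 intact and depleted.

1. Cells will receive control or ACBD5 siRNA 72 hours before imaging and plasmids 24 hours before. Immunoblots will verify depletion, and faster peroxisome movement before stimulation will indicate detachment.

2. We will record each cell's targeted fraction and peroxisome-to-nucleus distance. Linkers can shift both, making equal expression insufficient. Matching will use peroxisomal tether signal and position. This precaution is untested, so a pilot will assess overlap and effect sizes.

3. We will apply 100 µM histamine without calcium, then 1 mM calcium after recovery. Depletion should mainly weaken the first response. Baseline, peak and rise will be tabulated for peroxisomal and cytosolic reporters.

4. We will fit rise ~ construct × siRNA + experiment to transfection means, testing the interaction before and after matching.

5. Differences will be called construct effects unless electron microscopy confirms distinct widths and targeting, position, contact extent and cytosolic responses are comparable.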